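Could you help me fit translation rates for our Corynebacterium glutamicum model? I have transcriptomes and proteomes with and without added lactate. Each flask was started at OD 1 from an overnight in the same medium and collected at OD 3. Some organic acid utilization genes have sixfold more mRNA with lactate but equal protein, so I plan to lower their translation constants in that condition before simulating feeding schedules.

Leave those constants alone for now, because a third of your biomass came from the inoculum. Your untreated overnight may have accumulated acids and induced these enzymes more strongly than the supplemented overnight, which may have exhausted its lactate. Inherited control protein would then hide induction, even with matched media and no stationary-phase signature.

Measure the enzymes in each inoculum and use those values as separate initial conditions, with dilution by growth. Check the fit against cultures kept exponential for about eight doublings, and reconsider translation only if a gap remains.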